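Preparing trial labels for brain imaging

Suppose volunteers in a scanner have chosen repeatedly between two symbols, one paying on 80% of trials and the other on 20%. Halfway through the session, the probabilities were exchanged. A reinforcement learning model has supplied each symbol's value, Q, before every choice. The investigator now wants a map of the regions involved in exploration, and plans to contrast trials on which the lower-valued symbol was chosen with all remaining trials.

The map depends on what those trials contain. After reversal, the lower-valued symbol is usually the former favourite, so the contrast may show habit. Discarding trials until the values cross does not solve this, because habit can persist for dozens more.

Identify each volunteer's favourite from the first half, then give lower-value choices three separate regressors:

1. Choices on the pre-reversal plateau are the cleaner measure of exploration, since they oppose both habit and value.
2. Post-reversal choices of the old favourite mix habit with exploration.
3. Post-reversal choices of the other symbol oppose habit, but are scarce and may reflect quick relearning.

Also model habit directly. Start a trace H at zero for each symbol and update it by H ← H + η(c − H), with c = 1 if chosen and 0 otherwise. Fit P(old) = logistic(βΔQ + κΔH), taking differences as old minus new and estimating η. Include ΔH as an imaging covariate.

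This is not a validated correction. Simulate volunteers differing only in habit (κ), then only in randomness (β). If your analysis confuses them, label the map "lower-value choice" and give both readings.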